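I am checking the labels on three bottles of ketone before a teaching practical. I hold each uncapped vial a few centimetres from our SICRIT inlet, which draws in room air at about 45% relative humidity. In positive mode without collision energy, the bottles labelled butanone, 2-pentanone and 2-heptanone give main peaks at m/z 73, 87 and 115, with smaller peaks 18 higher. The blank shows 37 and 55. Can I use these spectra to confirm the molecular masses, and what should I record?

Yes, you can read these as ordinary protonated molecules. The assignment becomes troublesome when a closed inlet receives gas with only a few ppm of water. There, an m/z 29 reagent, probably N₂H⁺, can transfer protons so energetically that small ketones appear almost entirely as fragments. Your inlet draws humid room air, and the water clusters at 37 and 55 in your blank confirm that the gentle chemistry is operating. You have no need for a bubbler or further reagent-ion tests.

Subtract one from each main peak to obtain nominal masses of 72, 86 and 114, which agree with the labels. The companions at 91, 105 and 133 are the hydrates of those ions.

Record a blank, sample each vial briefly and let the signal return to baseline before presenting the next. Save the background-subtracted spectra along with the source settings and room humidity. Report that each bottle has the expected molecular mass, bearing in mind that mass alone does not distinguish a ketone from its isomers.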